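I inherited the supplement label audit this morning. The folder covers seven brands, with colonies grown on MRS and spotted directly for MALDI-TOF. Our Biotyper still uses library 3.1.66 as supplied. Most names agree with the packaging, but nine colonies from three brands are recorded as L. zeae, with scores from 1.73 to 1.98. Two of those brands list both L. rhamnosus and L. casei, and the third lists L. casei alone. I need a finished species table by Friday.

My instinct is to write L. casei, since it is the nearest relative and appears on all three labels. But that assumes L. rhamnosus would have matched one of its thirteen references, and it does not reliably do so. Given this name, score range and library, L. rhamnosus is my leading candidate, even for the third brand.

Today I will read the ranked hits and repeat the spots with 70% formic acid. Tomorrow I will run L. rhamnosus PCR with primers that exclude L. zeae and L. casei. I need DNA from both, plus L. paracasei, for negative controls, and L. rhamnosus for the positive.

Anything positive gets an independent assay. Anything negative gets an amplification check, then L. casei and L. paracasei PCR, then housekeeping gene sequencing if needed.

I should also recheck any L. casei calls near 2.0, since those can conceal L. rhamnosus too. My expectation comes from one laboratory's experience, so whatever I have not confirmed by Friday stays provisional in the table.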